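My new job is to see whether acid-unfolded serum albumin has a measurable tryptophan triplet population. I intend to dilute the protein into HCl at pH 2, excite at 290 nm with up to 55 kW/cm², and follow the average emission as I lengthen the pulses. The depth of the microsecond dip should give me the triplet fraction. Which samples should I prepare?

I can't assume there will only be a dip. Free tryptophan, unbuffered and driven this hard at pH 2, gets brighter over 0.5–10 µs, which could cover up the triplet. Adding 40 mM HEPES all but removes that brightening. Proteins may or may not behave alike.

I'll compare albumin without buffer, with 40 mM HEPES, and with NaCl of matching ionic strength, all at pH 2 and full irradiance. Identical curves without brightening mean HCl will do. If both additives remove a brightening, either will serve. If only HEPES does, I'll use HEPES.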